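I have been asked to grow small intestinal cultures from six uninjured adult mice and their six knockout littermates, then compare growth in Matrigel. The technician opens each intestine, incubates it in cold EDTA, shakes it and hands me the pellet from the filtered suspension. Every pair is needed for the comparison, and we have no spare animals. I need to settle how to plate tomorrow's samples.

Most people would mix each pellet into Matrigel and plate domes. That often fails with cells digested by collagenase/dispase from the adult wall left after crypt release. Those cells need an hour in liquid medium, attaching on top of set gel, before more gel covers them. My pellets, however, are the EDTA-released crypts themselves, which grow well when embedded directly. An attachment step is unnecessary here. I will plate ordinary domes, let them set and feed with EGF/Noggin/R-spondin medium, keeping the R-spondin in throughout because these organoids depend on it.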